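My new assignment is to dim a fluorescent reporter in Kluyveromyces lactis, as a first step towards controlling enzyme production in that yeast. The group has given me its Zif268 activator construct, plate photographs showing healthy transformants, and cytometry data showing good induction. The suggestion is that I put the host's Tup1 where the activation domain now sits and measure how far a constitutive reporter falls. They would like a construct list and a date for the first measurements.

Those healthy plates only tell me that the activator is tolerated. In S. cerevisiae, Zif268 carrying Tup1 can prevent pickable colonies even at moderate expression, while TetR carrying Tup1 allows normal growth. The suspected cause is repression of essential genes at accidental binding sites.

Could that apply here? With a genome size G of about 11 million bases and a site length L of nine, 2G/4^L gives roughly 80 chance matches. The 19-base tet operator should have none. That makes the risk plausible, but the evidence is thin and comes from another species, so I must check it myself.

My lead construct will be TetR, an SV40 nuclear localisation linker and Tup1, moderately expressed, with four tet operators in the reporter promoter. I will plate it beside the Zif268 version and an empty vector in our final strain, and promise a date only when colonies appear. Then I will compare single-cell fluorescence with the modified reporter alone, and test whether 50 µM tetracycline brings the signal back.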